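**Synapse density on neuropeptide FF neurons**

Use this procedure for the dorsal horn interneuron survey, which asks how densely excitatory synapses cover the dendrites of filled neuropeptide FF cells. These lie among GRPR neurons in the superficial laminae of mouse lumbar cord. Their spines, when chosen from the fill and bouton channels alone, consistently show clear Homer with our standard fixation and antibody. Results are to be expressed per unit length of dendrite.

Homer is very weak at many synapses received by GRPR neurons. Here the receiving cells are neuropeptide FF neurons whose independently chosen spines stain reliably, so use Homer as usual.

1. Stain for Homer and glutamatergic boutons by the standard protocol, since detection is dependable under those conditions.
2. Mark puncta in filled spines and shafts with boutons hidden, to avoid biased selection.
3. Reveal the boutons and check apposition, which supports each punctum being synaptic.
4. Divide the count by traced length, so that dendrites can be compared.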